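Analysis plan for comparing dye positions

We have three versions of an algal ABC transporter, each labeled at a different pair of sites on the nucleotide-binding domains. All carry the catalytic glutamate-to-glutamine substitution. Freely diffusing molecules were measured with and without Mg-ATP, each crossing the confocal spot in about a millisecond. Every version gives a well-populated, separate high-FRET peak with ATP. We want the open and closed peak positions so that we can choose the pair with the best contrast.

A hasty average over all bursts would mix open and closed molecules and place the closed efficiency too low. We will therefore fit the populations separately.

The mutant's closed lifetime would matter if we needed long, uninterrupted closures, for example to time photobleaching. Such mutants can reopen as quickly as wild type, and we would then compare dwell times with those of vanadate-trapped and untrapped protein. Here each observation lasts a millisecond, and we need only peak positions. The separate, well-filled peak supplies enough closed molecules, so we will use the mutant as it stands.

We will select bursts with one common threshold, remove singly labeled molecules, and correct for background, donor leakage, direct acceptor excitation and relative detection efficiency. For each burst we will calculate E = I_A/(I_A + γI_D), where γ is the detection and quantum-yield factor. We will fit the peaks, bootstrap their centers, and choose the pair with the greatest separation relative to peak width. We will make no claim about how long closure lasts.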